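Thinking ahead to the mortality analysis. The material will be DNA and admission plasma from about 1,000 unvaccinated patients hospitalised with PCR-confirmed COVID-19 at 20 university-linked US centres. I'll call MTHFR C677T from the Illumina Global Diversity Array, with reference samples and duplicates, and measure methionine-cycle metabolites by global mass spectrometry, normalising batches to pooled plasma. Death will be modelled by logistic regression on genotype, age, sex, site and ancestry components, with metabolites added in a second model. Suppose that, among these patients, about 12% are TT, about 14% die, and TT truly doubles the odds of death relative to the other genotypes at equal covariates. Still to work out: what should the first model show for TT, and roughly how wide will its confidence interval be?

Logistic regression with array genotypes suits largely unrelated people, a reliably called variant and enough events per parameter. This cohort should meet those conditions. C677T is a common germline variant unaffected by acute illness, and about 140 deaths can support the model, although sites with very few deaths may need pooling or a random effect.

Recruitment from selected hospitals could make genotype frequencies unrepresentative of the US population. However, the comparison relies only on contrasts within the cohort, and both the 12% frequency and the doubled odds are specified for these patients. Selection therefore limits extension to all infected people without changing the expected estimate. TT frequency also varies with ancestry, but the ancestry components and site terms should leave far too little confounding to erase a twofold effect.

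The assumptions imply about 120 TT patients with roughly 23% mortality and 880 others with roughly 13%. That gives 27 deaths and 93 survivors against 113 deaths and 767 survivors. The standard error of the log odds ratio is the square root of (1/27 + 1/93 + 1/113 + 1/767), or 0.24, rising to roughly 0.25 to 0.27 after adjustment.

The first model, coding TT against CC and CT combined, should therefore show an odds ratio near 2, with a 95% confidence interval of roughly 1.2 to 3.3, a factor of about 1.65 either way. Power is roughly 75%, so the interval will usually exclude 1, although about one such study in four would miss significance.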